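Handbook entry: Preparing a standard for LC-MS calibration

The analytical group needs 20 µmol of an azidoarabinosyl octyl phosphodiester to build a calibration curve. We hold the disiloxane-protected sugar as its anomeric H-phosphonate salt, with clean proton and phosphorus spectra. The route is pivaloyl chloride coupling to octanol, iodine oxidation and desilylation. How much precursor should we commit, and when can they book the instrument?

1. Budget for about 40% yield before deprotection. Committing 0.1 mmol should give roughly 40 µmol, leaving room for desilylation losses.
2. Use 2,6-lutidine for both coupling and oxidation. Pyridine, the customary solvent, can displace the activated anomeric phosphorus group and turn much of your stock into an N-glycosyl pyridinium salt. Lutidine's methyl groups obstruct that attack.
3. Co-evaporate the salt with toluene and vacuum-dry it overnight, because water consumes the activator.
4. Stir it with octanol (4–5 equivalents) in 1–2.4 mL of dry lutidine for ten minutes. Add pivaloyl chloride (4.5 equivalents) dropwise at room temperature.
5. Allow about 22 hours, checking by ³¹P NMR. Stop at completion, since waiting longer opens the disiloxane.
6. Oxidise for one hour at 0 °C with iodine (1.5 equivalents) in 1 mL of 50:1 lutidine/water. Prepare this yourself, as bottled oxidisers usually contain pyridine.
7. Quench with buffered thiosulfate, extract with chloroform and chromatograph with 1% triethylamine to avoid acidic conditions.
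8. Book the instrument after weighing the product, because the yield estimate rests on just one sugar.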